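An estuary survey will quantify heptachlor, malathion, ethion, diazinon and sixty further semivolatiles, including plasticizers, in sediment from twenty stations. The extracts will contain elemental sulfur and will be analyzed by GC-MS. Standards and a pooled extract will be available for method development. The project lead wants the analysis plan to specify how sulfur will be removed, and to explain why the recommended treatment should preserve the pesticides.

We will evaluate coarse copper first. Defaulting to tetrabutylammonium (TBA) sulfite because Method 3660B warns about copper powder would discard a useful option. For standards at 1 ng/µL in isooctane, the treatment below leaves roughly 80–90% of all four pesticides. Typical semivolatile recovery in solvent is about 85–90% with either cleanup, but the worst tenth falls below about 80% with copper and below about 50% with sulfite. Either can lose more than half of an occasional compound.

Why the pesticides survive is not established. The coarse particles may be responsible, or cold, clean solutions may simply be mild at any particle size. We will therefore retain every step. Since performance at trace levels and in sulfur-rich extracts is also unestablished, we will test it ourselves.

1. Spike triplicate aliquots of pooled extract at working levels before cleanup. Prepare an unspiked aliquot and a blank for identical treatment. The blank matters because some phthalate and adipate plasticizers give high blanks with both cleanups.
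2. Activate 10–40 mesh copper, at least 99.9% pure, with concentrated hydrochloric acid.
3. Rinse it three times each with ultrapure water, methanol and dichloromethane.
4. Add about half a teaspoon at a time until fresh copper no longer discolors.
5. Refrigerate overnight, adding more if further discoloration appears.
6. Quantify with calibration that allows for matrix, which can enhance the response and conceal losses.
7. Calculate each percentage recovery as 100 × (spiked result − unspiked result) / amount added.
8. Confirm that the sulfur peak at m/z 64 and 256 has disappeared.

If recovery meets the survey's needs and the sulfur is gone, we will use copper for all stations. Otherwise, we will run TBA sulfite on a fresh aliquot of the same extract and adopt the better method, weighing the poorly recovered analytes as well as the median.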